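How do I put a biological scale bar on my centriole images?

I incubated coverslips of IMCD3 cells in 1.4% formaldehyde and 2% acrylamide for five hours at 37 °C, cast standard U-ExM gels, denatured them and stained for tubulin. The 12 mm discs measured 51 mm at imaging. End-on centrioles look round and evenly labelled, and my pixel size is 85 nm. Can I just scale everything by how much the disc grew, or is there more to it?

Yes, you can scale by the disc.

A long incubation is a concern when cultured cells are separately anchored in 0.1% methacrolein at 37 °C for eightfold expansion. That reagent needs only about 7–10 minutes, and hours of it leave centrioles far less expanded than the gel. Your anchor is formaldehyde with acrylamide, for which five hours is an ordinary U-ExM incubation. The methacrolein timing is not established for other anchors and gives you no reason to shorten your protocol or correct your sizes.

Here is the normal procedure.

1. Calculate the expansion factor from the final and original disc diameters. Yours is 51/12 = 4.25. Use each gel's own value, measured after it has finished swelling in water.
2. Divide the image pixel size by that factor. With 85/4.25, each pixel represents 20 nm in the original cell.
3. Enter 20 nm as the pixel width and height in a copy of the image. If you have a stack, divide the z spacing by 4.25 too. Keep the raw file unchanged so that nobody applies the conversion twice.
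4. Draw the bar. A 200 nm bar at biological scale will be 10 pixels long, and a 500 nm bar will be 25. If you enlarge the panel, enlarge the bar with it.
5. For diameters, choose centrioles seen end-on and measure at a consistent position along their length. Use one definition throughout, such as the distance between intensity peaks. As routine quality control, compare the mean of about 20 with an independent value for the same marker and definition.
6. State in the legend that the bar has been corrected for 4.25-fold expansion.

Keep the gel from drying on the microscope, so that the diameter you measured still applies. With that ordinary care, your existing images are ready to use.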